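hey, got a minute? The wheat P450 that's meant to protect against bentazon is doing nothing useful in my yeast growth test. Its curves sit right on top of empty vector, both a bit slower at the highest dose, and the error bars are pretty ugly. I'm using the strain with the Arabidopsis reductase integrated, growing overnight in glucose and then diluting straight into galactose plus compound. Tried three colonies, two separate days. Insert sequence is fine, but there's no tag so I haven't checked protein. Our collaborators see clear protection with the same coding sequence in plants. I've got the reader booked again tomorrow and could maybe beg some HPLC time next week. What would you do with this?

I'd drop the growth test and ask for that HPLC time. Bentazon targets photosystem II, which yeast doesn't have, so even an active P450 has little to rescue. The slowing at your top dose is probably nonspecific.

Instead, look for hydroxybentazon. Pregrow in selective raffinose medium, since coming straight from glucose delays induction and can make lag times erratic, then induce with 2% galactose overnight. Resuspend at about OD 5 in galactose medium buffered near pH 5 to help uptake, add 100 µM bentazon and shake well at 28°C. Sample at 0, 4 and 24 hours, mix with an equal volume of acetonitrile, spin and freeze the supernatants. Include empty-vector and no-cell controls. A new peak is easier to see than a little parent loss, so ask your collaborators for a metabolite standard.

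If nothing appears, poor expression is the next suspect. Check with a C-terminal tag and a blot, then try 20°C induction or codon optimization, which often helps GC-rich wheat genes. If protein is there, test microsomes with 1 mM NADPH to bypass uptake, then consider a wheat reductase.

I'd give up tomorrow's reader slot and start the cultures, so the samples are waiting in the freezer next week.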